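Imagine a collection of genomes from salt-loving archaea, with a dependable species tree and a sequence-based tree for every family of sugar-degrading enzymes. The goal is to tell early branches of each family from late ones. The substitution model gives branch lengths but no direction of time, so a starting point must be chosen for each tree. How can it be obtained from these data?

A quick run with default costs risks presenting a recent offshoot as the earliest branch. To see what to do, start from the two records that evolution leaves.

Losses, duplications and transfers shape the topology. Parsimonious reconciliation therefore picks the root minimizing L + 2D + cT, where the capitals count those events. It is tempting to reduce c when transfer is common, but in simulated prokaryotic families raising it improves roots even then, for reasons unknown. Set c to 5 instead of 3. Heavy transfer will still displace roots toward the tips.

Substitutions supply the second record, branch lengths. Under a clock, the common ancestor a of leaves b and c lies halfway between them, transferred or not. Its relative deviation is thus |2d(a,b)/d(b,c) − 1|, where d is path length. Choose the root minimizing the root mean square of this over all leaf pairs. This is minimal ancestor deviation, and it weakens as rates become unequal.

For these sequence-based trees, use the first calculation where events are few and the second where transfer is moderate or heavy.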